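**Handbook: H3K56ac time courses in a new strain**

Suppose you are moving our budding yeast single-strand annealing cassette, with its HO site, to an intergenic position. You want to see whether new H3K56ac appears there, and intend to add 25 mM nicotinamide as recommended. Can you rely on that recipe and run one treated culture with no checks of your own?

No. At one HO site in a transcribed region, sirtuin deacetylation hides the rise and nicotinamide reveals it. Your position needs its own comparison.

1. **Split the culture, and treat only half with 25 mM nicotinamide.** If the mark rises untreated, you do not need the drug.
2. **Sample before cutting, then closely through repair.** The known signal fades even with treatment, so a late endpoint can miss it.
3. **Measure H3K56ac and H3 at 0.6 kb from the break and at uncut SMC2.** Equal rises at both point to a broader drug effect.
4. **Calculate (H3K56ac IP/input)/(H3 IP/input), relative to each culture's precut value.** This accounts for histone occupancy and different baselines.
5. **Follow repair and H3 in both halves.** The drug could contribute to a rise by altering either. H3 loss and recovery is also your measure of reassembly.
6. **If nothing rises, verify cutting, drug activity and antibody specificity.** Until then, the result is inconclusive.

Adopt the drug for this strain if only the treated break shows a rise and both halves have similar repair and H3 recovery.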